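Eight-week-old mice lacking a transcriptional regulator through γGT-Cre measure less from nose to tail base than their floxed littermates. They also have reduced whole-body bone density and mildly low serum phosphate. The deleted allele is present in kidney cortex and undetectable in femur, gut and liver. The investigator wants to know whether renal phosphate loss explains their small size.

Start with what the ruler measures. Approximately,

Body length = head length + summed vertebral and disc heights − length lost to curvature.

Low phosphate can reduce vertebral growth, but wedging and fusion also change the last two terms. Schematically, then,

Length deficit = systemic contribution + local spinal contribution.

Crediting the kidney with everything assumes that the local term is zero. The femur cannot establish this, since it derives from lateral plate mesoderm, whereas vertebrae derive from somites and the cord from neural tube. γGT-Cre can recombine in spine with no signal in long bone. Whole-body density inherits the ambiguity because it includes vertebrae.

Each term therefore needs its own evidence. For the local term, run excision PCR on spine from several mutants, radiograph all spines, and score tails from birth. For the systemic term, measure length and density in the excision-negative femur alongside phosphate handling and hormones. Both terms may be nonzero.

The link between spinal excision and deformity is only inferred, so check a positive result by repeating the knockout with an independent proximal tubule driver.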